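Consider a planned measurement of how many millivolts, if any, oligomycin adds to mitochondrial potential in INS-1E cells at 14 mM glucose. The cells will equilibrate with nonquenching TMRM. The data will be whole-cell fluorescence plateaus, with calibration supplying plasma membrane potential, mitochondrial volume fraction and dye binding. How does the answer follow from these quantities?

With quench-mode rhodamine 123, oligomycin dims supposedly constant mitochondrial fluorescence in these cells, faking hyperpolarization. Nonquenching TMRM instead gives light proportional to dye content, so no nuclear region is needed.

Let P and V be the plasma and mitochondrial potential magnitudes, and s = 26.7 mV at 37 °C. Nernst accumulation across both membranes gives background-subtracted fluorescence F = exp(P/s) × [A + B exp(V/s)], where A and B are calibrated cytosolic and mitochondrial weights. Hence V = s ln[(F exp(−P/s) − A)/B].

Calculate V from the whole-cell plateaus before and after oligomycin, and report the difference.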